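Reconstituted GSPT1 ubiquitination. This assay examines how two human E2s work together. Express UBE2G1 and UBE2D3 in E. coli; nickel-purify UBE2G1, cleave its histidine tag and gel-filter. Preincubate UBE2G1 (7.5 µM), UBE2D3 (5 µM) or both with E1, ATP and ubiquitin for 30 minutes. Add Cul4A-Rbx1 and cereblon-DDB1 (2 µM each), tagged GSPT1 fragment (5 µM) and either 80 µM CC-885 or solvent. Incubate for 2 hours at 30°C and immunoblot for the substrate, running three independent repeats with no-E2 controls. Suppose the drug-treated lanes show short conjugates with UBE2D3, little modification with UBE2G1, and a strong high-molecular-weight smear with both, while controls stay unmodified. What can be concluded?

E1 loads ubiquitin onto each E2, while CC-885 recruits GSPT1 to cereblon, placing it within reach of charged E2 bound at Rbx1. Building a chain then takes two different reactions: attaching the first ubiquitin to a substrate lysine, and adding further ubiquitins to ubiquitin itself. An E2 can be good at one and poor at the other.

Could bacterial expression have produced such a difference artificially? These E2s are small, soluble enzymes that generally fold well in E. coli and need no eukaryotic modification for their core chemistry. Misfolded UBE2G1 might explain its weak lane, but would not explain why the same preparation turns short conjugates into a strong smear when UBE2D3 is present. Both enzymes are evidently active, and the same preparations are used alone and together, so the host is not a credible explanation for the pattern.

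The result supports sequential cooperation. UBE2D3 primes GSPT1 with one or a few ubiquitins but extends them poorly. UBE2G1 initiates poorly on bare substrate but efficiently elongates chains once it is primed. Together they produce much longer conjugates than the sum of their separate activities would give. The unmodified solvent and no-E2 controls show that the reaction requires both the drug and an E2. In this reconstituted system, the two enzymes thus divide the work of CC-885-dependent GSPT1 polyubiquitination, with UBE2D3 as initiator and UBE2G1 as chain extender.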